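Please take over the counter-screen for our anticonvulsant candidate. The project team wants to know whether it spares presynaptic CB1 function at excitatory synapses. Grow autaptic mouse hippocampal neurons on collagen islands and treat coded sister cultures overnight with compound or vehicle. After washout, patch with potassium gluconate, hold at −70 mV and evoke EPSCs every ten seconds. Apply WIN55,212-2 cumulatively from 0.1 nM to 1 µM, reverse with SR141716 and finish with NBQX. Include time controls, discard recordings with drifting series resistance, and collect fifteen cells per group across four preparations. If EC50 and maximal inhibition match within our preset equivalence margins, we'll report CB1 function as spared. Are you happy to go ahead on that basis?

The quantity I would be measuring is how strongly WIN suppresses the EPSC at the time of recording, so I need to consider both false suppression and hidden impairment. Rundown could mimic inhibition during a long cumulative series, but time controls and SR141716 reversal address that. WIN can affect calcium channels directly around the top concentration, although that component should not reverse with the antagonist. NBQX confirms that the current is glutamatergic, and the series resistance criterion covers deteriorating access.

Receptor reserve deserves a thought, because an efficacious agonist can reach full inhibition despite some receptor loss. Simple receptor loss should shift the EC50, but would every kind of impairment? Coupling can change differently for different agonists, and minutes of exposure to WIN are an undemanding test. These synapses normally respond to brief pulses of 2-AG, while a partial agonist such as THC needs most of the receptors working. Both responses could weaken while the WIN curves still match, and more cells or tighter margins would not reveal that.

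I would go ahead with two additions in the same coded cultures: curves for 2-AG at roughly 0.1–10 µM and THC at 0.01–1 µM, keeping stimulation at 0.1 Hz. Results are mixed between labs, so we need to check whether the agonists disagree in our preparation. I would report CB1 function as spared after overnight treatment and washout only if all three meet the margins.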